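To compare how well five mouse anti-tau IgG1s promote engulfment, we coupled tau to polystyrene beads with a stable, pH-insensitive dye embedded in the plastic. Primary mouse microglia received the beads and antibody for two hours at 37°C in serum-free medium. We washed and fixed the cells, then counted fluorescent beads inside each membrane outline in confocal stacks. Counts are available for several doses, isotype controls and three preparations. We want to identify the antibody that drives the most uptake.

Any cargo seen inside a cell obeys a balance: the amount present equals the amount that entered minus the amount lost. The right score depends on whether the loss term matters.

It matters when microglia feed for hours on low-dose insoluble tau and the tau itself is immunostained. Fcγ receptor engagement promotes destruction of the very thing being detected. An effective IgG1 can then dim the cells, an effectorless one can brighten them, and ranking by signal can favour poor clearers.

Here the detected object is a polystyrene bead with dye inside it. Lysosomes may strip off the tau coat, but they cannot digest the bead, and acidity does not alter its fluorescence. Bound antibody cannot mask the dye either. With little bead release over two hours, the loss term is effectively zero. Beads present therefore equal beads engulfed, and the usual reading holds: more beads mean more uptake.

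The analysis follows directly.

1. Count only beads lying wholly within the cell in three dimensions, since attached beads have not been engulfed. Apply the same rule to every well.
2. Check that wells received equal bead numbers and have similar cell density and viability. Look for antibody-induced clumping, which can distort counts.
3. Calculate the phagocytic index, P = internal beads/cells counted, including cells with no beads.
4. Within each preparation, calculate F = P(candidate)/P(isotype) at each matched dose. This allows for differences in baseline appetite between cultures.
5. Summarise F across the three preparations, treating each preparation as one replicate, and plot it against dose.
6. Rank from highest F to lowest, favouring antibodies whose advantage holds across doses and preparations.

The top antibody is the strongest promoter of engulfment of these beads. Whether the cells go on to degrade the tau is a separate question that bead counts do not answer.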